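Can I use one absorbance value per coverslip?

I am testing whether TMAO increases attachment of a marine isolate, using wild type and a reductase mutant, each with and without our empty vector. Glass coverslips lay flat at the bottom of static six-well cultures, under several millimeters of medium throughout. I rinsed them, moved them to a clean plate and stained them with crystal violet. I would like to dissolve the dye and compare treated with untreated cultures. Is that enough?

Yes, one value per coverslip is enough. Pooling stain causes trouble when the extract includes a thick ring from the air–liquid boundary. A vector can enlarge that ring until it hides a response at the bottom. Your coverslips stayed submerged and were stained in a clean plate, so any ring was left behind on the original walls.

Dissolve each coverslip's dye in the same volume of 30% acetic acid, read at 590 nm and subtract an identically handled sterile coverslip. Then compare the treated-to-untreated ratios between strains as planned.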